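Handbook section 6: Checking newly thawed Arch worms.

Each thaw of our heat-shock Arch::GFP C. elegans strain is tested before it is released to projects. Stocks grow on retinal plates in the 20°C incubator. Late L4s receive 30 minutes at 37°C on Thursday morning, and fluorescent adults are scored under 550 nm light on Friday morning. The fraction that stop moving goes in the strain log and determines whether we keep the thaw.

1. Recover heat-shocked worms in darkness on bacteria containing 500 µM all-trans-retinal. Earlier feeding alone gives essentially no paralysis, because free retinal apparently lasts only about 6 hours and Arch needs about 12.
2. Allow 24 hours before any transfer to plain plates. By then Arch is loaded and will work for another day.
3. Before rejecting a fluorescent but unresponsive thaw, feed retinal for 3 hours and retest, since existing Arch can still load.
4. Include continuously fed and never-fed controls, because these timings are not firmly established.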